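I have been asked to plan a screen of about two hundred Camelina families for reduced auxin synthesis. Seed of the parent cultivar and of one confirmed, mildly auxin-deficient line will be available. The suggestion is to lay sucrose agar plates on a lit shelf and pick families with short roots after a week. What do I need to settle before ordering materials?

A quick pass could label real mutants as normal. Arabidopsis *wei8-1* is short of auxin, yet its root length is close to wild type on flat plates in steady light. On upright, firmer plates with a dark-to-light transfer, its roots lose much of their gravitropism and their meristems degenerate. I would expect some benefit in Camelina, but two hundred families is too many to stake on an expectation.

I'll pilot the parent and the confirmed deficient line first. My starting medium will be 4.33 g/L Murashige and Skoog salts with 10 g/L sucrose and 10 g/L agar, pH 6.0. After stratification and two hours of light, the plates will stand vertically at 22 °C for three dark days and four continuously lit ones. I'll calculate depth gained over root length and count degenerated tips using propidium iodide.

Any eventual hits will need auxin assays or rescue to distinguish them from transport and signaling mutants. For now I'll order only pilot supplies, and scale up once those two lines clearly separate.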